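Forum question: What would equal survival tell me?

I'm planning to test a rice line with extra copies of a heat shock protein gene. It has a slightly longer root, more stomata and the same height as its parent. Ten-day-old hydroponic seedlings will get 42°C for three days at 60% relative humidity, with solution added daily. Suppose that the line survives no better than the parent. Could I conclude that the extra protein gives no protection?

Best answer: Your lines differ in a trait affecting water loss, and you're keeping them for days in strongly drying air. When a treatment can kill in two ways, better resistance to one can be cancelled by greater exposure to the other. Standing in water doesn't remove the drying route, because uptake can lag behind evaporation.

More stomata may mean faster transpiration, and your vapor pressure deficit will be around 3.3 kPa. The line could have better protected cells yet dry out sooner. A tie might therefore lead you to discard a gene that works.

During prolonged severe heat, rice seedlings can lose a fatal amount of shoot water with their roots fully immersed. You might expect saturated air to harm them by preventing cooling, but it can improve survival, probably because dehydration is the greater danger. The evidence covers very little genetic material, so check yours.

Run both lines at 60% and near 100% humidity, choosing a duration with partial survival. Use about 50 seedlings per group, in three independent experiments. Measure stomatal conductance, leaf temperature and at least 36 hours of leaf relative water content. If your line dries faster at 60% and pulls ahead only in humid air, water loss was probably hiding its protection.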